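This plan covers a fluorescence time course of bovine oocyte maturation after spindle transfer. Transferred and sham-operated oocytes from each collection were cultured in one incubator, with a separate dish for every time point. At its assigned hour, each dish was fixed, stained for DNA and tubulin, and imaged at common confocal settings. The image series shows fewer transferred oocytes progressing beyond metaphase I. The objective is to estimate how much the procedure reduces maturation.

Manipulated cells can suffer more from imaging than controls do, so identical exposure can create a false arrest when living cells are filmed. These oocytes were fixed before confocal imaging, which therefore could not have altered their progress. The ordinary comparison with shams is valid, and no extra arms are needed.

We will stage coded images and calculate, for each collection and time point, the sham proportion beyond metaphase I minus the transferred proportion. The mean final difference, with its confidence interval across collections, will be reported as the procedure's effect.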